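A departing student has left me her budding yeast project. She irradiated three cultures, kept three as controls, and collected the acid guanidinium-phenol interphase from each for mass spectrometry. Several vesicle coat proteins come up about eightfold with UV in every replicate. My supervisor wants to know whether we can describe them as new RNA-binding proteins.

An interphase collects RNA-linked protein along with free protein, and it collects more free protein once UV has created complexes. Her controls miss that extra background, so even eightfold enrichment gives me only candidates.

I will isotope-label two cultures, irradiate one, and mix them equally before extracting, which equalizes carryover. The bound share of recovered protein is then (irradiated − control)/(irradiated + control). I will claim binding only if RNase intensifies a coat protein's normal-sized band on a blot. Because yeast is less well tested, I will run a known binder alongside.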